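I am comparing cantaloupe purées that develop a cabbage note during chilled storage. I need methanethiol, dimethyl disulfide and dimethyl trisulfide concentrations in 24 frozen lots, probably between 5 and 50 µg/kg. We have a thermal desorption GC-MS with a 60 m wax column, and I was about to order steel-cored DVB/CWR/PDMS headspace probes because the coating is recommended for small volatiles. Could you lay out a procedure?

Hold that order. Steel-cored probes can miss methanethiol far above your range, even with carbon in the coating, and may exaggerate polysulfides. Thiol oxidation on steel is a possible but unproven cause. Use a thin-film SPME device for surface area together with one glass-jacketed PDMS stir bar for capacity. A second bar is unlikely to help.

1. Condition both under nitrogen at 230 °C for one hour, or three hours between uses.
2. Seal 3 g of purée and internal standard in a 20 mL vial, with both devices hanging in the headspace at a fixed depth.
3. Extract for 150 minutes at 40 °C. Leave the purée unstirred, as an untested precaution against oxidation.
4. Desorb both in one tube, splitless at 50 mL/min. Hold at 30 °C for 1.5 minutes, ramp at 100 °C/min to 240 °C, and hold for five minutes.
5. Trap on Tenax TA at −10 °C, then heat to 240 °C for five minutes, injecting splitless onto your column. These desorption settings work but are not optimized.
6. For melon, compare extractions from 60 to 180 minutes, stopping where signals plateau or precision deteriorates.
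7. Calibrate in purée. Estimate detection and quantitation limits as 3σ/S and 10σ/S, where σ is the standard deviation of the lowest standard's response and S is the slope. Verify anything below 5 µg/kg with spikes, and expect methanethiol to respond roughly 70 to 100 times more weakly than the other two.

The evidence is limited, mostly concerns spiked methanethiol, and is mixed across laboratories, so test your film coating and detector before thawing the lots. Spike near 10 µg/kg, since high levels can conceal a failing sampler. Add methanethiol alone and see whether the disulfide and trisulfide rise, because a mixed standard would hide that conversion.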